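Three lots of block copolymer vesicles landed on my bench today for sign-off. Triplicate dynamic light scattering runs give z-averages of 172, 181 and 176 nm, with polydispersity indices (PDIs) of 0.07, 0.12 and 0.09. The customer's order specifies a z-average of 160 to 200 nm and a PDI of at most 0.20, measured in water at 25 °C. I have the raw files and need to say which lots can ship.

A PDI comes from slight curvature in an intensity-weighted correlation decay, so it reflects the strongest scatterers and is an unreliable measure of the true spread of vesicle radii. That causes trouble when someone uses it to call a lot narrow, converts it to a width, or ranks similar lots for uniformity. For those purposes I would need electron microscopy and a radius spread fitted from small-angle X-ray scattering.

Does this job involve any such inference? The order sets its limits on the z-average and PDI themselves. Those are exactly the quantities I have, and each lot passes or fails independently. An X-ray width would not change the decision, so the ordinary comparison with the specification is right.

First, I will confirm from the files that the samples were run in water, equilibrated at 25 °C, and analysed with the matching viscosity and refractive index. A wrong solvent setting would shift the calculated diameters.

Second, I will look over the correlation curves and count rates for dust spikes, drift or a poor baseline, as I do for any run. A faulty measurement gets repeated on a fresh aliquot.

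Third, I will check that the three readings for each lot agree within our normal repeatability, so that no average conceals a stray result.

Fourth, I compare the numbers with the limits. The diameters of 172, 181 and 176 nm all lie between 160 and 200 nm. The PDIs of 0.07, 0.12 and 0.09 are all comfortably below 0.20.

Finally, I will enter each z-average and PDI on its certificate, together with the dispersant, temperature, scattering angle and number of runs, and mark the lot as meeting the specification. Provided the routine file checks are clean, all three can ship today.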